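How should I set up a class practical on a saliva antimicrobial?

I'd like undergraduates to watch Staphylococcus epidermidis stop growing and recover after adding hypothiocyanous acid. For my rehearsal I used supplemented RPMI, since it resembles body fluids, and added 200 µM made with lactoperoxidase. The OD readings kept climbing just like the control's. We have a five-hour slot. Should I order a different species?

Try LB before replacing the organism. In its relative *S. aureus* COL, roughly 135–250 µM produces a one- to two-hour pause in LB, yet supplemented RPMI lets growth continue even at the top of that range. People tend to avoid broth because they expect it to mop up the oxidant, but the ingredient list points the wrong way here. The reason is unsettled, and a pattern known from one strain may not carry over to your species.

You can find out in a day. Make one fresh batch, remove the enzyme by filtration, and measure its concentration. Bring LB and RPMI cultures to OD540 0.5, keeping density equal because cells detoxify the compound. Split each between 250 µM and the same volume of buffer, then take readings for four hours.

A pause in LB alone implicates the medium. In that case, try 95, 135, 175 and 250 µM in three separate LB cultures and pick a delay that fits your session. If neither medium shows a pause, recheck the stock before concluding that your strain tolerates these doses.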